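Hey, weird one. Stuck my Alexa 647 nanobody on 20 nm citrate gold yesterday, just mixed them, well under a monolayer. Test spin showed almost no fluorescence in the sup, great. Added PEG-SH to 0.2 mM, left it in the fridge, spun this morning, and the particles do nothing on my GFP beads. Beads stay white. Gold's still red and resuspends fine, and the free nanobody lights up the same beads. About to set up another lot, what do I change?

Change the PEG step or anchor the nanobody, because the thiol most likely displaced it overnight. At 0.2 mM it is in huge excess, and can push adsorbed protein off even well under a monolayer. Your test spin only showed attachment before PEG. The other candidates are PEG burying the nanobody, or the nanobody unfolding or lying face down on sparsely covered gold.

Some adsorbed proteins do survive backfilling, so first read this morning's supernatant, if you kept it, against the same input of free nanobody. Substantial fluorescence means displacement. Don't rely on pellet fluorescence, since gold quenches the dye. Also try a fresh aliquot blocked with BSA instead of PEG on the beads. Pink beads implicate PEG, while white ones point to adsorption itself.

For today's lot, use enough nanobody to approach a monolayer, in low-salt buffer slightly above its pI. Split it between 0.1% BSA alone and roughly 1, 3 and 10 µM PEG-SH, assuming gold near OD 1. Use 1 to 2 kDa PEG, wash after 30 minutes, read those supernatants too, and include GFP-free beads to catch sticking.

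If none binds, or you need a full PEG coat, give the nanobody its own sulfur anchor. React it with a 20-fold molar excess of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate in HEPES-buffered saline, pH 8.6, overnight at 4 °C. Mix about 30 per particle with bare gold for two hours at 4 °C, then backfill. Or attach the nanobody covalently to carboxyl-PEG gold with EDC/sulfo-NHS, or to maleimide-PEG gold if it has a free cysteine.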